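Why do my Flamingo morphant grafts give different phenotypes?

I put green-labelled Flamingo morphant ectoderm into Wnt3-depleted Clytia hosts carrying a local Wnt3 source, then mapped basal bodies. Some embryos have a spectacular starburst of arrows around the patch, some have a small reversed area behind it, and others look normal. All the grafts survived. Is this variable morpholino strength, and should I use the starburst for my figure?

The starburst is the result I would trust least. Even control tissue can form an aboral pole when it fails to integrate, reorienting host cells far away.

Have someone score deep actin stacks of uncompressed embryos without seeing your arrows. They should compare side and surface views with ungrafted ectoderm, flagging anything raised, rosette-shaped, or smoothly bordered by a ring of elongated cells. Do this for matched control grafts too, report how often each treatment gets flagged, and base your figure on flush, unflagged patches.

Your small reversed area better fits Flamingo loss. Polarity should detour around the patch and reverse aborally, with oral and lateral neighbours unaffected. Donor cells will often be unpolarised, with basal bodies under 1 µm from the apical centroid. A false pole also reverses aboral cells, but turns the flanks as well and runs smoothly across the border.

For the normal embryos, measure the distance to the Wnt3 source, as proximity can conceal reversal.

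These descriptions come from limited material, so confirm by injecting morpholino plus tracer into one blastomere around the 16-cell stage.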